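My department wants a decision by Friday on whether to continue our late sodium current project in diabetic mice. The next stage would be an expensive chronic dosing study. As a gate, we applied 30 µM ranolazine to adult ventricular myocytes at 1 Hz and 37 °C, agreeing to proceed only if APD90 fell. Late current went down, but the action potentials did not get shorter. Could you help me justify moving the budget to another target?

Postpone the decision and repeat the gate with 10 µM eleclazine. Your test was liable to fail whether or not the target matters, because 30 µM ranolazine tends to lengthen the mouse action potential despite suppressing late current. This happens with virtually no IKr present and presumably reflects other actions of the drug.

Ask on Friday for a short pilot instead. Treat diabetic and control myocytes with eleclazine, which is more selective, and follow vehicle cells over the same interval. Confirm late current inhibition at that concentration. Score each cell as 100 × (final APD90 − initial APD90)/initial APD90, and examine APD90 − APD25 for late effects.

Shortening beyond vehicle keeps the target alive. Expect some in the controls too, since basal late current seems to contribute normally, and claim a diabetes-specific effect only if diabetic cells respond more. Confirmed block with a precisely estimated lack of shortening would be a sounder reason to stop.

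The evidence here is modest and comes from isolated cells, so check intact hearts before funding chronic dosing.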